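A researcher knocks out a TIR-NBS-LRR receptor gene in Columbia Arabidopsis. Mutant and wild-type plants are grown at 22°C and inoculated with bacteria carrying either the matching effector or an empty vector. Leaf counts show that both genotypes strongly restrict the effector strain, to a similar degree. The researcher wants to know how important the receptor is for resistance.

**1. Do these counts show that another gene can always replace the receptor?**

No. They show only that it was not detectably needed at 22°C. Backups can fail at lower temperatures than the receptor does. Col-0 lacking RPS4, for example, can resist DC3000(avrRps4) normally at 22°C and be fully susceptible at 24°C, partly because compensation by Columbia's SNC1 needs cooler conditions.

**2. What should be done next?**

Grow and infect both genotypes at 22°C and 24°C with both strains, keeping humidity and light fixed. Subtract the effector strain's mean log10 count from the empty vector's to obtain protection. Wild-type protection minus mutant protection is the receptor's nonredundant contribution at each temperature. For RPS4, make the main measurement near 24°C.

**3. When can the warmer result be trusted?**

Wild type must remain resistant, since excessive heat, around 28°C for RPS4, disables its defense too. The evidence for 24°C concerns one receptor, and laboratories' findings differ, so verify the window with leaf-height temperature readings and independent repeats.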